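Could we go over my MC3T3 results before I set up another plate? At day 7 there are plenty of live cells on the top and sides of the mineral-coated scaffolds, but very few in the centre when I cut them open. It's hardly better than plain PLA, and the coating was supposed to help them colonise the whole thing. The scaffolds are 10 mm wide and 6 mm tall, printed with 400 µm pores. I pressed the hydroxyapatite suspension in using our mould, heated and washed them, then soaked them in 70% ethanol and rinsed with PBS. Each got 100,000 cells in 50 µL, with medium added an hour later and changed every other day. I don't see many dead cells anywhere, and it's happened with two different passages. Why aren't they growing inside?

They probably never reached the centre. Assuming 50% porosity, your scaffold holds about 235 µL, so 50 µL fills only a fifth of it, and hydroxyapatite only helps where cells land. I'd consider these causes in order:

1. The seeding is too shallow. Wick out the PBS on sterile gauze, since full pores shed the drop down the sides. Apply about 300,000 cells in 200 µL, half per face, and allow two to three hours in a humid, low-attachment plate, flipping every 30 minutes.

2. Mineral or air is blocking the pores. Check that dye wicks through a spare, then cut it open. Wash longer or thin the suspension if you find plugs, and degas in PBS under vacuum if you find dry pockets.

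3. The centre is short of oxygen. Few dead cells makes this less likely, although cells can simply stop dividing. Use gentle rocking from day 1.

If the cut spare has little coating inside and your mould lets water escape, try pressing at 100 to 200 mm/min to the same force, then section another. Slow pressing may drain a thick suspension before it gets in.

Before committing a full plate, compare old and new seeding on a few scaffolds at days 1 and 7. Halve them before staining, so poor dye penetration can't mislead you. An empty centre on day 1 means delivery failed, while one that starts populated and falls behind suggests oxygen. If that persists, move to 2 to 3 mm tall scaffolds or perfusion.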